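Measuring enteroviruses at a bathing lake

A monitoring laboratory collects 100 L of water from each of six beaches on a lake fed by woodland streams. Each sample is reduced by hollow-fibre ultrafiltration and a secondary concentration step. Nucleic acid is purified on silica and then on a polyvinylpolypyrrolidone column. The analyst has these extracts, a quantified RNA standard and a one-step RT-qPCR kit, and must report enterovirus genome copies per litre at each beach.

The reaction mix should contain T4 gene 32 protein (gp32), a single-stranded nucleic acid binder. Humic matter concentrates alongside viruses, and enough escapes purification to cause low counts or false negatives. Bovine serum albumin (BSA), the customary remedy, may recover a cycle at best, whereas gp32 can improve the signal tens of times or more.

1. Prepare a bulk mix giving final concentrations of 25 ng/µL gp32 and 400 ng/µL non-acetylated BSA. Use it for samples and standards, with 5 µL of template per 25 µL. Avoid substituting betaine or GC enhancers, which can make these reactions fail.

2. Verify the benefit locally, because it rests on little evidence and varies between laboratories. Amplify enterovirus RNA spiked into difficult extracts and pure water, in triplicate, with neither protein, either one, and both. Choose the most reliable, least delayed formulation.

3. For every sample, calculate ΔCt as spiked extract Ct minus spiked water Ct, accounting for native target. Suppression is roughly (1 + E)^ΔCt, where E is fractional efficiency.

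4. Above about two cycles, repurify or dilute and repeat. Dilution follows additives because a tenfold step costs 3.3 cycles. Persistently inhibited negatives are inconclusive.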